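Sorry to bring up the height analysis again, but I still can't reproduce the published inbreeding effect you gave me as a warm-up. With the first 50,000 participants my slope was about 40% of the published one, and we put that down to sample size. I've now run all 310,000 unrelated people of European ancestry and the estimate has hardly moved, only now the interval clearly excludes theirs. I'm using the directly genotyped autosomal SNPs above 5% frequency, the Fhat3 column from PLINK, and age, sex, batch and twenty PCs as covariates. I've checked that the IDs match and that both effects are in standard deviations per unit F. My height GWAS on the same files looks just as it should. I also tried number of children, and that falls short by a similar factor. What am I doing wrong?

Probably nothing in your pipeline is broken. My best bet is that the published effect uses F_ROH, the genome fraction in long runs of homozygosity. Sample size was the wrong explanation, since it affects precision rather than the expected slope. In outbred people, much of the variation in Fhat3 is chance homozygosity at common SNPs, which says little about the rare recessive variants thought to be responsible. That noise shrinks slopes similarly across traits, to about var(F_ROH)/var(Fhat3) of the F_ROH slope.

1. Check the published definition. If it used runs of homozygosity, copy its settings, typically PLINK --homozyg with --homozyg-kb 1500 and --homozyg-snp 50 on unpruned, directly genotyped SNPs. Divide the KB column by its genome length, about 2.8 to 3 million kb, and refit. Then calculate the variance ratio after adjusting both measures for your covariates. A value near 0.4 would account for your shortfall. F_ROH may not do better in every dataset, so fit both together and check that it carries most of the effect.
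2. If it used Fhat3 (also called F_UNI), match its SNP set, since imputed and rarer variants can capture effects that yours miss.
3. If a gap remains, compare exclusions. Heterozygosity filters can remove the most inbred people, who carry much of the signal, while leaving a GWAS untouched. Restore anyone with good call rates whose low heterozygosity comes from long runs.

As a check that depends little on the estimator, people with F_ROH near 0.06 should average roughly 0.2 SD shorter than the rest.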